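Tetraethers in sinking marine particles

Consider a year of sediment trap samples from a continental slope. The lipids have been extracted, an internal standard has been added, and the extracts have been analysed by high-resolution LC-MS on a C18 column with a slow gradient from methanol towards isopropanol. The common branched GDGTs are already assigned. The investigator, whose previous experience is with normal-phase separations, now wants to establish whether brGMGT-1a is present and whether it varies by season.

On this kind of gradient, seek brGMGT-1a on the trailing edge of brGDGT-1a. Its likely appearance is a split peak whose two tops lag by around 0.4 and 0.7 minutes.

This position is easy to overlook. A compound retained some 20 minutes longer in normal phase might be expected to come off first in reversed phase, as bridged isoprenoid tetraethers do. The branched compound does not follow them, for reasons that remain unknown. An analyst who searches early may report nothing, or may assign the name to the wrong peak.

Begin by marking the apex of protonated brGDGT-1a, m/z 1022.010. Display m/z 1019.994 beneath it and study the following sixty seconds before surveying the rest of the run. Draw both traces at about 3 ppm, because brGMGT-1a carrying two carbon-13 atoms is only about 9 ppm lighter than brGDGT-1a and can overlap it in time.

Next, obtain a fragment spectrum from each possible peak. The single ring of brGDGT-1b gives it exactly the mass of the target, and proximity to brGDGT-1a proves nothing by itself. The distinguishing feature is loss of an entire alkyl chain, which is easy in unbridged molecules and suppressed when the chains are linked.

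Check the assignments by analysing a well-characterised brGMGT extract in both separation modes and comparing distributions. Measure the local lag at the same time, as the quoted figures come from just one method and may shift with column, gradient and isomer mixture. Homologues with more methyl groups require separate checks.

Finally, integrate both verified peaks, leaving their correspondence to normal-phase isomers open. Add the protonated, ammoniated and sodiated signals wherever present, and divide by the internal standard signal. These values allow seasonal comparisons for equal amounts of sample, but true proportions between lipids require response factors.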